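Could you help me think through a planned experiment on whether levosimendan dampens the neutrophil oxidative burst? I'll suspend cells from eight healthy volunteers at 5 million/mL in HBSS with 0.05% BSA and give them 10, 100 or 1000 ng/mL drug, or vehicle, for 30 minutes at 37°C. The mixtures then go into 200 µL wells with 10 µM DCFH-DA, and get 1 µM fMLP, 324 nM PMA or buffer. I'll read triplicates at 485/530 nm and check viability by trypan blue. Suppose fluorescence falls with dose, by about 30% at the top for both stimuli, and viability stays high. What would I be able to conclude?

Because levosimendan is yellow and stays in the wells, I'd first consider optical interference. Your top dose is only about 3.6 µM, though. Losing 30% of the signal needs an absorbance of roughly 0.15, which would demand very strong absorption at your wavelengths, whereas the drug absorbs mainly at shorter ones. That is unlikely.

It could also scavenge oxidants or interfere with the peroxidase-dependent oxidation of the probe. Each well holds at most about 0.7 nmol of drug, while that many PMA-stimulated neutrophils make roughly nanomoles of superoxide per minute, so simple scavenging should soon be exhausted. An effect on peroxidase activity or probe handling is harder to exclude, although nothing here particularly points to one.

You could conclude that levosimendan dose-dependently lowers stimulated oxidant activity in healthy neutrophils in vitro, by about 30% at the top dose, without overt cell death, provided the fall remains after subtracting the matching buffer wells. A dampened burst is the likeliest reading. Since PMA bypasses the fMLP receptor, the effect probably lies at or beyond protein kinase C. To claim reduced NADPH oxidase activity specifically, add SOD-inhibitable cytochrome c reduction or oxygen consumption. Bear in mind that your low albumin leaves much more drug free than plasma would.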